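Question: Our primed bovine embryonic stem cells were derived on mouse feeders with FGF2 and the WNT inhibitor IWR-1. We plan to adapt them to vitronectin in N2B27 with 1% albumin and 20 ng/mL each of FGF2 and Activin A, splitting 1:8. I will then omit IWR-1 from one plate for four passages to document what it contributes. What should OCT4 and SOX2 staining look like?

Best answer: You would be measuring a requirement in different surroundings from those where it was established. Dependence shows only where something creates the need. A mould lacking the regulator LaeA, for instance, fails to make certain compounds on lean agar but still makes them on rich agar, possibly through another route.

For an inhibitor, the need comes from the signal it blocks. Your feeders are the probable source of WNT, although that is inferred, and you are removing them. Your plate could therefore make IWR-1 look pointless, even though withdrawal on feeders costs both markers within four to five passages.

On vitronectin with those growth factors, the cells may well stain just like controls. Other labs' results are mixed, so check this in two adapted lines. Grow each with 2.5 µM IWR-1, with 3 µM of the WNT activator CHIR99021, with both and with neither, and withdraw IWR-1 on feeders alongside. After four to five passages, CHIR99021 alone should be the only vitronectin arm to lose the markers, showing that the inhibitor still matters when WNT is active. If the arm with neither compound also fades, keep IWR-1 and look for leftover feeders or WNT made by the cells themselves.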